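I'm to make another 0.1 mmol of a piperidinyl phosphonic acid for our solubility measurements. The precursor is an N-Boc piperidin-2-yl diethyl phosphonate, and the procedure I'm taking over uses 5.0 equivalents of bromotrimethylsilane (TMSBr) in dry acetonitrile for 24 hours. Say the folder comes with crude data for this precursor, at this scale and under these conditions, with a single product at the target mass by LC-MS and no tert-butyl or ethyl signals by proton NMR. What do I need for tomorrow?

My first thought is the ring nitrogen. When TMSBr takes the ethyl esters and the Boc group off a piperidinyl phosphonate in one pot, I normally expect some N-alkylation, probably by the ethyl bromide that is released. With an untested precursor, I would put in 3.5 equivalents of 3-mercaptopropyl silica and 6.0 equivalents of triethylamine ahead of the TMSBr.

But this precursor has been tested under the very conditions I will use. N-ethyl material would appear 28 mass units above the target and would give ethyl signals in the NMR. Neither is there. These are data on the crude product, so no purification could have removed the evidence. They also show that 24 hours is enough, as there is no monoethyl ester or Boc left. The additives would only give me silica to filter and triethylammonium salts to remove.

So my list for tomorrow is short.

1. I will dry 0.1 mmol of precursor under high vacuum and dissolve it in dry acetonitrile under nitrogen.
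2. In the hood, I will cool the solution to 0 °C and add 0.50 mmol of TMSBr, about 66 µL, dropwise in a little acetonitrile.
3. I will let it warm to room temperature and stir for the 24 hours that the procedure specifies.
4. I will evaporate the volatiles and stir the residue in aqueous methanol to hydrolyze the silyl esters.
5. I will concentrate it and purify it as usual. If the solubility work calls for the hydrochloride, I will add 0.1 M aqueous HCl and freeze-dry.

The folder already answers the one question that could have changed my plan. I will book the hood and run the procedure as written, with plain TMSBr.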